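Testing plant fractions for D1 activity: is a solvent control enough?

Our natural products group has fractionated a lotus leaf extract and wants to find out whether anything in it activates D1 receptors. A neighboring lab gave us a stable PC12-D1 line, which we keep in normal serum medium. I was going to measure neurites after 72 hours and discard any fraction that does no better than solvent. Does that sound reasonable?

You could end up discarding active fractions as negatives. Your solvent wells will probably grow plenty of neurites, leaving little for a modest agonist to add. The likely reason is that PC12 cells release dopamine onto the receptor they have been given, and being a stable line does not stop them.

Go back to an early vial and carry it in 10 µM haloperidol, including on plating day, to keep D1 blocked. A day later, wash thoroughly so that the fractions can reach the receptor. Then run the whole 72 hours in 10 µM reserpine, which depletes the cells' dopamine. Skipping reserpine lets the background return. Calculate activity from neurite length per cell:

Activity = (fraction with reserpine) − (solvent with reserpine).

Put 10 µM SKF81297 with reserpine on each plate. If it fails to bring neurites back, look for haloperidol carryover or unhealthy cells before trusting any negative. The recipe has only been established in one line at single doses, so try these controls before spending scarce fractions.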